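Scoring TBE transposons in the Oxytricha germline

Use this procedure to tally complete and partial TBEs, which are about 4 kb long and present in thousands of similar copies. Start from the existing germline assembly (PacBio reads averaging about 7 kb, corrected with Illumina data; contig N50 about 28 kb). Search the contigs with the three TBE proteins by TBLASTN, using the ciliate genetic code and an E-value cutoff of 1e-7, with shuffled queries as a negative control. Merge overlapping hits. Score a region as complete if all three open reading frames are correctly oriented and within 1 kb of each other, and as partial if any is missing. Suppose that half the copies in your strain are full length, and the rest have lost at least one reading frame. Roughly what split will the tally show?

The search itself should behave well. The ciliate code stops TAA and TAG from being read as terminators, and 1e-7 is permissive enough for copies this similar. Merging hits could fuse neighbouring elements, but enough would have to be tightly adjacent to shift thousands of calls, so I would expect a minor effect.

The step that does more than its intended job is the assembly, because it also decides where the sequence stops. A 7 kb read can span a 4 kb element, which helps, but only if it is placed to include unique sequence on both sides, and many reads are shorter than average. Illumina correction is also least reliable in repeats, where ambiguous mapping can leave long reads trimmed or split. Contigs will therefore tend to end inside TBEs. An intact element cut this way loses its complete call and can appear as two partials, one on each contig. A truly partial copy rarely makes the reverse trip, and shuffled queries cannot reveal any of this.

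Even randomly placed breaks would hit very roughly one element in seven, given 4 kb elements and 28 kb contigs. Short contigs and preferential breakage at repeats could easily make that a quarter to a half. Starting from 50 intact and 50 partial copies, breaking a quarter of the intact ones into two detectable pieces gives about 38 complete and 75 partial. Breaking half gives 25 and 100.

Expect the tally to lean clearly towards partials, roughly one-third complete to two-thirds partial and possibly worse, despite the true even split. Record each hit's distance from the contig ends, and score it as unresolved if the missing reading frames could lie beyond an end. Then estimate the split from loci with several kilobases of flank on both sides, applying that filter to both classes, and check a sample against raw spanning PacBio reads.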